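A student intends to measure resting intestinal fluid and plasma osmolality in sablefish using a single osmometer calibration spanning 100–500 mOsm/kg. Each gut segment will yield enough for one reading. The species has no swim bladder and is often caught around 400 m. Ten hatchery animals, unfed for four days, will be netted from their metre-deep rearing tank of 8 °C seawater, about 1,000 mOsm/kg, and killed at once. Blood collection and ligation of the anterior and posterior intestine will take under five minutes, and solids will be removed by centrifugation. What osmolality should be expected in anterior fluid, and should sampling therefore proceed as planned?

The osmometer will register the concentration of dissolved particles in each supernatant. For that number to represent resting intestinal fluid, the sample must be unchanged by capture and handling, and it should fall within the calibration, since there is no second reading. The unshown step is that water swallowed at 1,000 mOsm/kg has dropped below 500 by the time it lies in the anterior intestine.

Marine teleost physiology gives good reason to think it has. The oesophagus absorbs much of the sodium and chloride while passing little water, roughly halving the osmolality before the stomach. Further dilution there, mixing with secretions and salt uptake around the pyloric caeca bring the fluid close to plasma, which should be about 320 to 360 mOsm/kg. Anterior fluid should therefore be around 330 to 430, although that is an expectation for marine teleosts generally. Magnesium and sulphate become concentrated further along, but water follows absorbed salt, so posterior fluid also stays near plasma.

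Fish hauled from 400 m could give higher values, even without a swim bladder, because prolonged capture can disturb salt balance and cause them to swallow seawater. These animals come from a metre of water and are killed at once, so that concern does not apply. Four days without food largely removes the contribution of digestion products. Ligation within five minutes leaves little time for fluid to move between segments, and centrifugation removes carbonate precipitates and debris that might disturb the measurement. An unusual fish could still read slightly above 500, but a modest extrapolation on a nearly linear instrument would cost little accuracy.

Expect anterior fluid at or somewhat above plasma, most likely 330 to 430 mOsm/kg, and proceed with sampling as planned on the single calibration.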